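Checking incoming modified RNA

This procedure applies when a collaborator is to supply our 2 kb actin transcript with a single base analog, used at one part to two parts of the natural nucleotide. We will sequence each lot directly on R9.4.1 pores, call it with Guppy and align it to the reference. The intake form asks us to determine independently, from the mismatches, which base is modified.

The form asks for the identity of the base, and with this pore and caller, the base that collects the errors may not be the modified one. Biotinylated cytidine produces a dose-dependent rise mainly at U, as does pseudouridine. Fill in the form from ranked positions.

1. Run two independent unmodified actin preparations with the lot. Matched controls are essential because errors are uneven even in ordinary RNA, where U is already the worst base.
2. Compute mismatches / (matches + mismatches) separately for each position. Combining all positions of a base would discard the detail needed later.
3. Deduct the corresponding control rate, so that habitually miscalled sites don't dominate. Subtraction is our working choice and has not been shown to be optimal.
4. Sort the corrected values, then count bases among the 100 highest and the 100 lowest. The low group provides a comparison from the same transcript.
5. Note the base enriched in the high group. This identifies a candidate base only, since biotinylated cytidine, m5C and hm5C all yield C. Both m1A and m6A yield A, and pseudouridine yields U.
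6. Before signing off the first lot, apply pooling and ranking to a biotinylated cytidine actin standard made at the same ratio. This tests both analyses where the answer is known.
7. Rank one control against the other. Enrichment here cannot come from a modification.

Is the procedure guaranteed? It is not. Its record covers one heavily modified synthetic template, which is why steps 6 and 7 are required. It isn't validated for lower proportions, cellular RNA, several modifications together, or different pores or callers. Do not use it for 2′-O-methyl lots. It fails at partial substitution, and at full substitution it finds A and U but misses G and reports C as A.

Refer the lot for mass spectrometry if ranking does not give C for the standard or if step 7 gives comparable enrichment. In all other cases, enter the base from step 5.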